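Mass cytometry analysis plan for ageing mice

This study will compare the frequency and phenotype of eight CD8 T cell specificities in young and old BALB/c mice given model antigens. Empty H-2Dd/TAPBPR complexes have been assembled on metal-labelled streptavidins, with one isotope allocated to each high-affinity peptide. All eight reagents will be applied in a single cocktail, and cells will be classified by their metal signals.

Acquisition will begin only after each reagent is shown to be free of TAPBPR. Chaperoned H-2Dd accepts peptide slowly whatever the label, so an hour's loading leaves bound TAPBPR that washing cannot remove. This raises the staining EC50 roughly two- to threefold and could redistribute peptides among isotopes in the cocktail.

Each tetramer will therefore receive a tenfold molar excess of peptide over MHC monomer and stand overnight at 4 °C. After an hour's room-temperature block with tenfold excess biotin, it will be washed separately on a 100 kDa filter with about 1,000 volumes of PBS.

The release criterion is loss of the 45–50 kDa TAPBPR band on SDS-PAGE, judged against an unloaded control. Failures will undergo further loading, a peptide-binding check and another wash before retesting. Because the timing evidence covers only one peptide, all eight will be checked.

Working doses will come from titrations on cognate cells with refolded and irrelevant-peptide comparators. Accepted reagents will be stored at 4 °C and discarded after three weeks.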